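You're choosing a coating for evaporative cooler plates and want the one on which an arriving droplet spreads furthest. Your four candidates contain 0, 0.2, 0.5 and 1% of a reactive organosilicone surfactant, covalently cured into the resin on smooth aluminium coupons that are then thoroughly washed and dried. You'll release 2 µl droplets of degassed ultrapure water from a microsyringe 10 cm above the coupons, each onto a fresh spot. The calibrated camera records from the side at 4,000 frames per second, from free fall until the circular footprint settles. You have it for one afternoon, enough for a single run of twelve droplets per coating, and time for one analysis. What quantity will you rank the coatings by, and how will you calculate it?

A 2 µl droplet is about 1.56 mm across, and after falling 10 cm it arrives at roughly 1.4 metres per second. That gives a Weber number near forty, so inertia will flatten it, after which it may retract, stay pinned or creep further. Splashing is unlikely on a smooth coupon at that speed.

The ingredient to think about is the surfactant. If it escaped into the water, it would lower the surface tension, and you could mistake a changed liquid for a better surface. Here, though, it is covalently cured in and the coupons are thoroughly washed, so there is little reason to build the analysis around leaching. Fresh spots prevent one droplet from prewetting the surface for the next, and ultrapure water brings essentially no surfactant of its own.

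The syringe can release slightly different volumes, and bigger droplets make bigger footprints. Since you film the fall, you can correct for that using each droplet's own diameter. The side view would mislead if footprints were irregular, but yours are circular. The initial spreading should take two or three milliseconds, or about ten frames, and the edge slows near its peak, so the camera should catch it adequately.

Should you use the settled footprint or contact angle instead? They might separate the coatings more strongly, because early spreading is largely inertial. However, they describe where the water ends up, and you asked how far it reaches. Searching the whole recording for the widest footprint will also credit any slow spreading after impact.

Rank the coatings by mean maximum spreading factor, which is each droplet's greatest contact diameter divided by its diameter before impact. Calculate the latter as the cube root of width squared times height, since a falling droplet wobbles. Average the twelve ratios per coating and report 95% confidence intervals, treating differences within their uncertainty as unresolved. I am confident this measures what you want, though less sure that neighbouring concentrations will differ enough to give one clear winner.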